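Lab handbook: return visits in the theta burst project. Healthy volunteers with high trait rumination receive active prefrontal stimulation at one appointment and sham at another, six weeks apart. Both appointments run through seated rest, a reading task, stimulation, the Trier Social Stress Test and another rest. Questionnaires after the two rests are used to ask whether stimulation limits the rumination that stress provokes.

1. Also rate rumination immediately before the stressor, because scores may already have fallen, hiding a subsequent rise.
2. Compare post-stress scores with both baselines at each appointment. Reliable increases over early rest can shrink from roughly 40% to almost none on return.
3. Count decreases separately and locate their timing. About a third may finish reliably below early rest, which alone cannot establish reversal.
4. Never accept pulse, stress or negative affect as confirmation, since these can rise without rumination.
5. Plot return visits separately, because the early dip is unconfirmed for them alone.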